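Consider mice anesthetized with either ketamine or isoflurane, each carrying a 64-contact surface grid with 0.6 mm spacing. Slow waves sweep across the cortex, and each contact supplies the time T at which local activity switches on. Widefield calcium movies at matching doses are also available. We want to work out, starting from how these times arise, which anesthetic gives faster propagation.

Usually one compares v = 1/|∇T| on the shared grid, wrongly assuming equal bias. A delay between contacts integrates the intervening gradient, so the grid measures an average. Suppose equal patches travel at speed c in directions +θ and −θ. Sideways components cancel, leaving |∇T| = cos θ/c and v = c/cos θ. At 60°, apparent speed doubles while the front looks perfectly planar. The more convoluted condition can therefore overtake the other unnoticed.

So downsample both conditions' movies stepwise to 0.6 mm, redetecting waves and recomputing speed. Trust only rankings that persist toward finer spacing, and call crossings scale-dependent.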